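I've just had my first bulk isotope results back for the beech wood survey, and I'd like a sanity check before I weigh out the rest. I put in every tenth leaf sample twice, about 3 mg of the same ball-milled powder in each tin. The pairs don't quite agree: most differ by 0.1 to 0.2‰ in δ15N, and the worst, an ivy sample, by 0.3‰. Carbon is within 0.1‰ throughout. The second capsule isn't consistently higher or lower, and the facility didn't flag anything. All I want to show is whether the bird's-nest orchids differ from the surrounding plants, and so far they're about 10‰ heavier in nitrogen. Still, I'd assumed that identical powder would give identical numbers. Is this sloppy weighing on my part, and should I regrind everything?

Your weighing is fine, and there's no need to regrind. Differences of 0.1 to 0.2‰ in δ15N, with an occasional 0.3‰, are normal for leaf powder, and carbon within 0.1‰ is very good. Even your worst pair differs by only about a thirtieth of the orchid signal.

Identical powder doesn't give identical numbers because every combustion and measurement varies slightly. The facility's own standards will typically have a standard deviation of around 0.2‰ for nitrogen. Small weighing errors affect %N and %C, but hardly touch the δ values, which are ratios.

For the remaining samples, I'd do the following:

1. Keep weighing about 3 mg. At 2% nitrogen, that gives 60 µg N, which suits most setups. If you add wood, litter or other nitrogen-poor material, ask the facility for a target weight.

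2. Carry on duplicating every tenth sample, including an orchid or two. I'd only look into a pair that differed by more than about 0.5‰, and would rerun it before regrinding anything.

3. Put two or three tins of a powder you've already measured into each new tray, so you can check that the runs agree.

4. Run each orchid in the same batch as its neighbouring reference plants, so any small offset between runs cancels out.

When the results arrive, subtract the mean δ15N of the reference plants in each plot from that plot's orchid value. This gives the enrichment factor usually reported in orchid studies and allows for differences in soil baseline. Average the duplicate tins first, since they count as one plant. An enrichment of around 10‰ is quite plausible for bird's-nest orchids, which get their nitrogen through fungi.

Keep the duplicate results for your methods section, too. Square each pair's difference, add these up, divide by twice the number of pairs and take the square root. That is the standard deviation of a single measurement, which you can quote as your precision.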